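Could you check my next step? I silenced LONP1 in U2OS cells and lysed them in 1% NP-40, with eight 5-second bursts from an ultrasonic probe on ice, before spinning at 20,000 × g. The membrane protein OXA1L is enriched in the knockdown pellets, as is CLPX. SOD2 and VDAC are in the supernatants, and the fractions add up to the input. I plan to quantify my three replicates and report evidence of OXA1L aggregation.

Pellets from gentle detergent lysis can hold readily dispersed membrane protein as well as resistant aggregates. That confuses interpretation when detergent is the only treatment before centrifugation. Your lysates were already sonicated in detergent before the spin, and your controls show that extraction worked while aggregated CLPX persisted.

Go ahead as planned. Calculate pellet/(pellet + supernatant) for OXA1L from equivalent loadings in each replicate, compare knockdown with control, and give total abundance separately. A reproducible increase supports aggregation. Include your lysis conditions in the legend.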